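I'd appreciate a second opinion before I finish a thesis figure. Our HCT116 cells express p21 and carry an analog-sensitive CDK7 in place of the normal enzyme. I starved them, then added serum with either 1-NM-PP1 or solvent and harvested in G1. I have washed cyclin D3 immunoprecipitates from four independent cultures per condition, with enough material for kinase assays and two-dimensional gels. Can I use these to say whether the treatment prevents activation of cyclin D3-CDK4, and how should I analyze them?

Your inhibitor targets CDK7, which acts upstream of CDK4 T172 phosphorylation. That makes your cyclin D3 precipitates suitable, and you can read them in the usual way.

The case that needs more care is treatment of p21-rich cells with palbociclib. That drug binds CDK4 itself, should wash away during precipitation, and appears to leave active complexes p21-free. Cyclin precipitates then retain phosphorylation and activity despite inhibition in the cell, and the decrease appears in p21 precipitates. CDK7 inhibition lowers T172 phosphorylation in cyclin precipitates as well, and washing the beads cannot put the phosphate back.

I would proceed as follows.

1. Confirm that each treated sample and its solvent control had equal protein input and the same harvest time. Use a control-antibody precipitation to define background.
2. Blot a portion for cyclin D3 and CDK4. Report these amounts, so that readers can distinguish fewer complexes from less active ones.
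3. Resolve another portion in two dimensions and detect CDK4 with unsaturated exposures. Divide the most acidic form, which is phosphorylated on T172, by the total of all forms.
4. Incubate the remainder with ATP and a pRb fragment, keeping the reaction in its linear range. Subtract background and divide by recovered CDK4.
5. Express both measures relative to the matched solvent control, and show each independent culture.
6. If both fall, conclude that treatment reduces activation of cyclin D3-bound CDK4. If neither falls, check that CDK7 was inhibited, for example by blotting for CDK2 T160 phosphorylation, before reporting no effect.

To attribute a decrease to CDK7, include the usual control of wild-type cells given the same analog. Keep in mind that dependence on CDK7 does not by itself prove direct phosphorylation of CDK4. You do not need to repeat the experiment with parallel p21 precipitations to answer your question.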